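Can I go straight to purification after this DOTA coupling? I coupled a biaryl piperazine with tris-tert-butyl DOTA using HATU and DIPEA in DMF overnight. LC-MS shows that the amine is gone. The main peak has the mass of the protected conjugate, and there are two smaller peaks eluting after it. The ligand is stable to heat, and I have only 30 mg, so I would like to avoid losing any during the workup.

Yes, purify as usual. Late peaks deserve a pause when the reagent is the p-nitrophenyl ester of unprotected DOTA. In that reaction, the conjugate can carry one to three extra nitrophenyl groups on its chelator, and about 3 hours at 70 °C before HPLC converts those adducts into product. You used tris-tert-butyl DOTA with HATU, so the other three acids are blocked and there is no source of nitrophenyl groups. Heating has no such adducts to recover. Collect the peak with the correct mass, leave the others behind, and deprotect normally.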